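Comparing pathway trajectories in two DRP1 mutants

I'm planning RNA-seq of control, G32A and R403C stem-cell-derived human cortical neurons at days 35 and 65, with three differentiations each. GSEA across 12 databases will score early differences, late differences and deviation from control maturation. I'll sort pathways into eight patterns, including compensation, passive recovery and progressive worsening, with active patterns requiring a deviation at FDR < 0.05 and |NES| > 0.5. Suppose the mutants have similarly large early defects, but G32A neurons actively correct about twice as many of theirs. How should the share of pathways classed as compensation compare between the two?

GSEA ranks genes for each contrast and asks whether a pathway's members gather towards either end. A pathway counts as compensation when it has an early defect and a significant maturation deviation that opposes it.

Could the cutoffs create the difference between mutants? The |NES| > 0.5 rule does almost nothing, because scores are scaled so that chance enrichment has a magnitude near 1, and pathways passing FDR < 0.05 normally lie well above that. The FDR threshold does the selecting, and it applies equally to two mutants with the same replication, controls and gene sets, and similarly large early defects. Moving it would shift borderline pathways between active and passive categories in both. That could alter the percentages and the exact ratio, but is unlikely to erase or reverse a real twofold difference.

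G32A should therefore show a clearly larger compensation share, roughly twice that of R403C. More of the early R403C defects will fall into the remaining patterns, such as passive recovery, persistence or worsening.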